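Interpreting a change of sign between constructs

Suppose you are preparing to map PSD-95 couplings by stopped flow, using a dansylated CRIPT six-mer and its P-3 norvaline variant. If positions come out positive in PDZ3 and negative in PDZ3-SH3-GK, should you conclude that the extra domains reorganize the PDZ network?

Expect such reversals with this peptide. With the native fifteen-mer, couplings generally weaken and the two maps become more alike, so reversal alone does not establish general reorganization.

**Action.** Repeat identical cycles in both constructs with the dansylated fifteen-mer, pairing fast phases when multidomain binding is biphasic. Subtract isolated from multidomain couplings at each length, propagate errors and replicate several cycles.

**Cause.** The length effect is known for this system, but its explanation is unsettled. Extension both adds residues and moves the dye. The longer peptide may also blend two multidomain conformations.

If you need the cause, take the cycle and construct most changed by length. Replicate it by one equilibrium method with labeled and unlabeled, N-acetylated peptides of both lengths. If the labeled couplings no longer differ, the check is inconclusive. Otherwise, a similar gap without dye implicates the residues, while one that shrinks beyond error implicates the dye and calls for remapping without it.

**Decision.** Either explanation warrants both lengths. Run them, and attribute persistent differences to the extra domains for these ligands.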